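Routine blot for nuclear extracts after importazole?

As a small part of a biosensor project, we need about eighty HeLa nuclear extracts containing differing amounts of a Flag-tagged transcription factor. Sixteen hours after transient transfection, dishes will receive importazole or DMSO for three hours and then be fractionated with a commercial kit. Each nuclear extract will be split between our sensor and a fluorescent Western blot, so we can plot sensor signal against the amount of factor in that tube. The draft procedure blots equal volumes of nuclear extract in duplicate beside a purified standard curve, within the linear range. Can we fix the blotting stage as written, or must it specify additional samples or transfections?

Your blot reports the amount of tagged factor in a volume of extract, and that is also the quantity you want on the horizontal axis. Transfection efficiency, cell number and extraction yield will all vary between dishes, and importazole may reduce nuclear accumulation by an uncertain amount. Those would matter if you were measuring import, which would call for cytoplasmic fractions and matched independent transfections. Here they act before the extract is split, so the sensor and blot see the same variation, and it usefully widens your range.

Cytoplasmic carryover follows the same logic. Some factor in the tube may not have come from nuclei, but it is present in both aliquots, so purity markers would not change its measured amount. Normalizing to a nuclear loading control would actually move you away from the concentration the sensor encounters, which makes equal volumes the right basis.

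Between tube and band, the plausible errors are pipetting, uneven transfer and saturation. Duplicates reveal loading and local transfer scatter, the accompanying purified standards put the bands on a common scale, and you already specify the linear range. An untransfected extract could identify a cross-reacting band, but the standard marks the expected size, and a minor background band is unlikely to matter beside an overexpressed tagged protein.

Finally, the blot counts denatured protein, while the sensor might respond differently to bound or modified forms. Any such difference would be a property of the sensor that your plot can help expose, and you already know which tubes received drug. Extra transfections would not make the amount in any existing tube more accurate.

Fix the blotting stage as written, with no additional samples or transfections. I am confident it measures what your sensor comparison needs.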